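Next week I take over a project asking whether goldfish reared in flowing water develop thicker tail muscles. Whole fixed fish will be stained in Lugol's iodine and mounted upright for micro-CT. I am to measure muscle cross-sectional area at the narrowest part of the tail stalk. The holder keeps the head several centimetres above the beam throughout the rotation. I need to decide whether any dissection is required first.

Iodine and goldfish make me think of the lenses. They stain very strongly and can cause artefacts in head scans, at least on the anecdotal evidence available for goldfish and bamboo sharks. For brain imaging I would take them out before staining and retain the eye cups. If I needed the eyes or could not replace the fish, I would first scan a stained spare with and without lenses and compare my target region.

However, a lens has to lie in the X-ray path to affect the image. With this holder, the head is outside the beam in every projection, so none of the rays forming my tail slices crosses an eye. Neither removal nor a paired scan would help me.

That leaves the normal routine. I will confirm that stain has reached the deepest muscle, keep staining and scan settings consistent between groups, and measure area perpendicular to the spine at the same landmark. The fish will go into the scanner whole.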